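An antibody blot should report whether a protein is present. After enzymatic sugar removal, however, an antibody recognising the attachment region may see nothing, possibly because the treatment changes an amino acid there. A second antibody, aimed elsewhere, can check whether the protein remains.

Sugar analysts face a related trap. An enzyme that detects terminal galactose by cutting it works on ordinary standards, yet leaves the doubled galactose of zebrafish eggs untouched. In each case a sound reagent misses a variant.

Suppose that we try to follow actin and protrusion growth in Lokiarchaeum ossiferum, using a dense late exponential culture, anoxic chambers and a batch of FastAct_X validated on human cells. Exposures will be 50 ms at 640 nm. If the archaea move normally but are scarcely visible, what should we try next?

The human cells, like the ordinary sugar standards, vouch for just one form of the target. Archaeal actin may be as present as the undetected protein on the blot, so faintness is no reason to abandon the culture. FastAct_X and SiR-actin both stain this species very weakly, probably from poor affinity. Unlike the blot, this calls for a close relative of the failed reagent.

1. Switch to original SPY650-FastAct, which labels bodies and moving protrusions.
2. Dilute it 1:1,000 into the culture and incubate anoxically for at least three hours.
3. Use fluorescence to locate actin, expecting protrusions to grow at very roughly half speed.
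4. Report native rates from unstained cells filmed by phase contrast.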